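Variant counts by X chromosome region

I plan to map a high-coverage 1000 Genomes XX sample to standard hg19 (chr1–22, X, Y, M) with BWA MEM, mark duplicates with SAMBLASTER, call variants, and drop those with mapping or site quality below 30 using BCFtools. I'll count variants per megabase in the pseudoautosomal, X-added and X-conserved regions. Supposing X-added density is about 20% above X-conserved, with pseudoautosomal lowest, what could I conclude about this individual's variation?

BWA MEM gives a read a mapping quality near zero when it fits two locations equally well. Standard hg19 carries identical pseudoautosomal sequence on X and Y, so even in an XX sample those reads are split between the copies and scored as ambiguous. Your filter will remove almost all pseudoautosomal variants, however high the coverage.

The low pseudoautosomal density would therefore be an artifact and say nothing about this person. PAR1 would normally be expected to be more variable than the rest of X. Any calls on Y would also be spurious.

Most X-added and X-conserved sequence differs enough from Y to map uniquely, so the 20% excess is plausibly real as a description of this individual's differences from the reference. The X-transposed block at Xq21, roughly 99% identical to Y, will lose some calls and should be counted separately.

Hard-mask Y, remap all reads, call again and compare variants per callable megabase. The pseudoautosomal density should rise sharply, probably from lowest to highest.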